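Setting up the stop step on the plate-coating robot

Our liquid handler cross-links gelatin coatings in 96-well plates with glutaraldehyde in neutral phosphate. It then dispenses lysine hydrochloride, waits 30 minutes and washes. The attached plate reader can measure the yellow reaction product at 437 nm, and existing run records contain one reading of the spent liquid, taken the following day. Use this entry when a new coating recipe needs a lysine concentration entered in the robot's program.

Do not default to the strongest dose. Lysine hydrochloride delivers chloride mole for mole, and added salt appears to retard the reaction. With about 15 mM glutaraldehyde in dilute buffer, color tends to form fastest near 50 mM and can form more slowly at 200 mM than at 20 mM.

1. Bring the lysine stock to the working pH, so that acidity does not confound the comparison. Free-base lysine neutralized with hydrochloric acid contains the same chloride.

2. Dispense replicate wells at final concentrations of 20, 50, 100, 150 and 200 mM. Match the recipe's glutaraldehyde, buffer, background salt and temperature, because the best dose may depend on them. Confirm in spare wells that the pH stays steady.

3. Add wells containing 50 mM lysine hydrochloride and 150 mM NaCl. A shift toward the 200 mM trace shows that salt contributes, although it cannot separate chloride from ionic strength.

4. Read at 437 nm every five minutes for half an hour, and again at one and 24 hours, subtracting the baseline. Early readings matter most, since fast and slow wells can finish alike. Use equal volumes in a sealed, uncoated plate, because gels scatter light.

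5. Calculate apparent conversion as X(t) = A(t)/A∞, where A∞ is the late absorbance on which several high doses agree. Scaling each well to its own endpoint would make an incomplete reaction look finished.

6. Program the dose with the highest X at wash time, favoring less salt in a tie. Count the wait as part of the coating's exposure, because cross-linking continues during it. Keep the wash, since conversion may be only about three quarters.

7. Verify that washed coatings stop changing in stiffness or appearance. For plates that will receive cells, assay residual aldehyde and trust that result over color, which misses colorless adducts.

The 50 mM guide has a narrow basis and may shift in saline or thick coatings, so repeat these steps when the recipe changes.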